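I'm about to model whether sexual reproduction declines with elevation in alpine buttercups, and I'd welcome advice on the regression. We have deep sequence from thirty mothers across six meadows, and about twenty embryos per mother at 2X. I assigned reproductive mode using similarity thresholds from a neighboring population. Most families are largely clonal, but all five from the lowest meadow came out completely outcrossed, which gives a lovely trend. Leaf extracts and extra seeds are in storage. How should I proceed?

A regression run today could mistake a difference in genotyping error for an effect of elevation. Some genotypes match themselves poorly in shallow data, even beside well-behaved relatives of the same ploidy sequenced identically. If your lowest meadow holds such a lineage, its clones would be labeled outcrossed and could create the whole slope.

Mark those five families as unresolved for now. From every mother's stored extract, build one to three libraries with the embryo protocol and sequence them at 2X. Compare each with her deep genotype, and graph the scores plant by plant.

If the five mothers score like the rest and clear your thresholds, your calls stand. If they score low, estimate separate fifth-percentile cutoffs from their replicates and reclassify their embryos. Offspring that match as well as the mother's own DNA give no sign of a pollen parent.

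This effect is poorly understood, and recalibration can still miss clones, so screen spare seeds from that meadow by flow cytometry. Then fit a binomial mixed model of sexual seed counts against elevation, with meadow and mother as random effects.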